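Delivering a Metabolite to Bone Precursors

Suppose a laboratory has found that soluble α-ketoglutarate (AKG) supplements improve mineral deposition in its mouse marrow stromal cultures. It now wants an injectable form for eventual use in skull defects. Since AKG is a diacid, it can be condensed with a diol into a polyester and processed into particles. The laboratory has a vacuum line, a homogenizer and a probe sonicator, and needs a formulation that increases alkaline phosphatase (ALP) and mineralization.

Most people would begin with a hydrophobic monomer such as 1,10-decanediol, hoping for prolonged release. However, cells receive one diol molecule for every AKG, and bone precursors readily engulf these particles. Decanediol particles can sharply lower ALP and heighten cytokine expression in activated macrophages. With 1,8-octanediol, differentiation improves and those cytokines hardly move. Choosing a tolerated diol is thus the most consequential step.

1. Melt equal masses of AKG and 1,8-octanediol, which are also equimolar. Stir without catalyst for 36 hours at 120 °C under vacuum, aiming for 11–12 kDa.
2. For greater activity, include 6 kDa polyethylene glycol (PEG) in the melt at the same mass as AKG. Quantify it from the proton NMR signal near 3.65 ppm. Around 13% by weight is suitable, while an excess makes the product dissolve in water.
3. Precipitate plain polyester from dichloromethane into methanol, or PEG copolymer from methanol into water.
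4. Dissolve 50 mg in 1 mL of dichloromethane and emulsify in 10 mL of 2% polyvinyl alcohol. Homogenize for particles near 1 µm, or probe-sonicate for two minutes for more potent ones about a tenth as wide. Evaporate the solvent and wash.
5. Titrate in 24-well plates around 60 µg per well for large particles and 20–30 µg for small ones.
6. Require ALP and mineral to exceed untreated, diol-only and size-matched PLGA controls. Test macrophages with and without lipopolysaccharide.

Dividing the plain polymer dose in µg/mL by 256, or 284 for decanediol, gives the maximum diol concentration in mM. Particles can do harm even when this falls below the free diol's toxic level, possibly because uptake concentrates exposure, so test both forms.

This guidance rests on just two diols and may not transfer to other cells or bulk implants. Faster release from smaller or PEG-containing particles is an inference that you should measure. For repair in animals, expect that BMP2 or transplanted cells may also be needed.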